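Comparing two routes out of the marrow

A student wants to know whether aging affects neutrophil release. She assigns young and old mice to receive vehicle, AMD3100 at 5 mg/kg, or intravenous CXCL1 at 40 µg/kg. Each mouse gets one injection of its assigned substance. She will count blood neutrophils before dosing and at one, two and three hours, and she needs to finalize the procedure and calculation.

Rising counts in such an experiment come largely from the release of stored marrow neutrophils. AMD3100 loosens retention by blocking CXCR4, while CXCL1 drives exit through CXCR2.

A hazard arises when one animal receives both. Simultaneous injection at these doses can kill quickly, even in wild-type mice, so combination protocols give AMD3100 20 minutes before CXCL1. That schedule has been tolerated and gives a roughly additive rise of about 10- to 14-fold. Support for the hazard is limited and varies between laboratories, so anyone combining the agents should check their schedule in a few closely watched animals.

Here, no mouse receives both agents, and there is no interval to arrange. The student should proceed with her single injections and routine monitoring, taking the injection as time zero. For each sample, she divides the absolute neutrophil count by that mouse's baseline. She then compares ages within each treatment, reporting absolute counts alongside the ratios, since a lower baseline in either age group would inflate its fold change.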